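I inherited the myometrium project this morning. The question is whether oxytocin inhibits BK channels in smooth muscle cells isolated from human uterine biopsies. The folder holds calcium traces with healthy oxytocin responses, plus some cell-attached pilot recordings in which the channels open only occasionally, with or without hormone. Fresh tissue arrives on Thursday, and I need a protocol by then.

Those calcium traces change how I read the pilots. Calcium opens BK channels, so oxytocin could be pushing them in both directions at once. And with so few openings, how would I see a drop?

I could chelate calcium or empty the stores, but I might switch off the very pathway I want. Cytosolic phospholipase A2, for instance, needs calcium. That risk is an inference, but I can avoid it by getting calcium high first and keeping it there. I gain measurable activity, and oxytocin should have no further rise to contribute.

1. I'll make the bath with (mM) 140 NaCl, 5.4 KCl, 1.8 CaCl2, 1 MgCl2, 5 HEPES and 10 glucose. Pipettes get 145 KCl, 1.8 CaCl2, 1.1 MgCl2 and 5 HEPES. Both go to pH 7.4.
2. I'll seal at room temperature and take a baseline with the pipette at 0 mV.
3. I'll apply 1 µM ionomycin and let activity level off.
4. Only then will I add oxytocin, with ionomycin still flowing. I'll allow three to five minutes per condition, or longer if consecutive stretches disagree.
5. I'll calculate NPo = Σ(j × t_j)/T, where t_j is time spent with j channels open and T is total time. Inhibition is 1 − NPo(oxytocin plus ionomycin)/NPo(ionomycin).

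I'm borrowing from slim evidence in another tissue with another agonist, so I need imaging to confirm that oxytocin cannot lift calcium above the plateau. I also want oxytocin-only cells for comparison and ionomycin-plus-vehicle cells for rundown. The cell's voltage is free to move, so I'll track unitary amplitude.

If activity falls, I'll pretreat separate cells with an oxytocin receptor antagonist, then probe phospholipase A2 with 20 µM AACOCF3 and 20-HETE synthesis with 10 µM 17-ODYA. Each needs its own blocker-plus-ionomycin reference, since blockers can shift activity. Even a clear result won't tell me how large the effect is in a working uterus.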